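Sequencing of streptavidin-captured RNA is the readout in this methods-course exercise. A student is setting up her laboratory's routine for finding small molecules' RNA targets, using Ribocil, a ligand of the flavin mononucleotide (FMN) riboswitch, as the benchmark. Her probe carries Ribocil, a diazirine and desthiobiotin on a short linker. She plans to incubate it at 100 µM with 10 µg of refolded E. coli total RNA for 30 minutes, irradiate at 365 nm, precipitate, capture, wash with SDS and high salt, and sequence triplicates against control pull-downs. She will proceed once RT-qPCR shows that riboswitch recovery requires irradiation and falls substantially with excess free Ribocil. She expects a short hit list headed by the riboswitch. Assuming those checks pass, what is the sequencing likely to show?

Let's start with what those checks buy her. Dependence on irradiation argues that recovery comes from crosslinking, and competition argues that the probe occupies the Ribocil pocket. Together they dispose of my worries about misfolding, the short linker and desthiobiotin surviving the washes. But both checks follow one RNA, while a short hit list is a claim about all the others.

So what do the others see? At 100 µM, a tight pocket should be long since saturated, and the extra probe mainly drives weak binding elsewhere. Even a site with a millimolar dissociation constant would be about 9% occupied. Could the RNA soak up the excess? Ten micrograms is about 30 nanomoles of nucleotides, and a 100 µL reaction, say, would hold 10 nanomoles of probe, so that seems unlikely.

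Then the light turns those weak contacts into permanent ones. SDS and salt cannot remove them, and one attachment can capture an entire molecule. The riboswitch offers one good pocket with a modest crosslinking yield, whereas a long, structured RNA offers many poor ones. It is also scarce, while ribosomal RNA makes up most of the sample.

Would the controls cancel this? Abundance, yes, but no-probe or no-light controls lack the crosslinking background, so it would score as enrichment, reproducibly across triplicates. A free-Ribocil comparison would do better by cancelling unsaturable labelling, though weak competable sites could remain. But any comparison struggles if most capture has nothing to do with Ribocil, so which part of the probe is making those weak contacts? I've been treating desthiobiotin as a passive handle. Yet it and its linker are present at 100 µM during irradiation, tied to the diazirine. Any affinity they have for RNA becomes permanent labelling, and free Ribocil would leave that untouched while still competing at the riboswitch.

I can't get from the structure to how sticky that handle is. That had to be measured experimentally: preinstalled desthiobiotin, or possibly its linker, can capture enough unrelated RNA to bury a real target that passes competition. The evidence is narrow, but it concerns this ligand at this sort of dose.

So I expect broad, handle-driven capture, with the riboswitch probably failing to emerge as a significant hit. Against a matched tagged control, the list could even be nearly empty, since both samples would share the background. She should crosslink with a small alkyne probe and click desthiobiotin on afterwards, accepting the extra losses. Before sequencing, qPCR of two unrelated transcripts, with a ligand-free probe alongside, would show whether the background has fallen.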